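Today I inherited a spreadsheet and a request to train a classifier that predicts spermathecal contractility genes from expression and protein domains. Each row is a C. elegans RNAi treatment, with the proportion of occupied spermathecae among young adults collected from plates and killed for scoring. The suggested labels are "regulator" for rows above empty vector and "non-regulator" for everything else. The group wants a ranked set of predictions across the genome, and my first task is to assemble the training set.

These proportions are snapshots of worms that could crawl right up to collection. Their body contractions may have helped push embryos through, which could explain why a knockdown can score normally here yet fail most transits in a motionless animal. My negative class might therefore contain real regulators, and the model would learn to rank similar genes low. Cross-validation against the same labels would not warn me.

I will keep elevated rows as provisional positives and relabel the others unresolved. To earn a negative label, a gene needs movies. I will request first ovulations from live young adults immobilized with 0.05 µm polystyrene beads on 5% agarose, imaged every second until exit or for half an hour. Ten animals leave about a 3% chance of missing a 30% failure rate, since 0.7^10 is roughly 0.03. Relatives and partners of hits go first.

Unfinished transits count as failures. Only genes whose outcomes and timings match healthy, identically mounted controls become negatives, subject to incomplete knockdown. Those failing only on pads get tagged as defective under immobilization.

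There is too little evidence to guess a mislabeling rate, so our own movies will have to tell me.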